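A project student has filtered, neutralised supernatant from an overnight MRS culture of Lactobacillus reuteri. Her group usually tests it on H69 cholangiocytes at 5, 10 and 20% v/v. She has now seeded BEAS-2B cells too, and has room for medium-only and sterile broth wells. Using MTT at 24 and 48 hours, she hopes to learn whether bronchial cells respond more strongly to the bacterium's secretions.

**Will the usual doses answer her question if each has a broth control?**

Probably not. Expect MRS itself to cost BEAS-2B about half its signal near 3% in a day, against roughly 30% for H69. All three doses could overwhelm the bronchial cells, and ratios to badly damaged controls are unreliable.

**What should she put on the plates?**

She should mix 80 µL of pH-matched sterile MRS with 1,920 µL of medium, then pass 1 mL into 1 mL six times, covering 4% to 0.0625%. Supernatant is diluted identically. Both lines receive both series, with higher doses added for H69. The rough tolerances come from one laboratory and fall with longer exposure, so she must measure them at both times.

**Where can she compare the lines?**

She calculates 100 × (treated − blank)/(untreated − blank) and keeps doses where broth leaves both lines at about 90% or better, possibly well under 1%. There, supernatant viability divided by broth viability estimates the bacterial contribution. A ratio near one shows no added toxicity.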